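A challenge often loses force when repeated or prolonged. Mice with poor coordination fall quickly from a rotating rod when it is new to them, yet after earlier sessions they can stay on as long as normal mice, possibly because practice lets them compensate.

People put through a staged social ordeal tend to dwell on it afterwards. Bring them back weeks later and they may not, perhaps because it is familiar, even though they still report stress. In neither case does the first response forecast the later one.

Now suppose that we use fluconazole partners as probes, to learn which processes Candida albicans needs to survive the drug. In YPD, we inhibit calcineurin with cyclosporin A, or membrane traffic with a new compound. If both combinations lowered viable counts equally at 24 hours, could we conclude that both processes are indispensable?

We would be drawing a permanent conclusion from a first encounter, and such effects can fade. Our day-old cultures are the novice mice and the first-time volunteers, though we can claim no common mechanism. We might call a process indispensable when the yeast can grow despite its inhibitor.

Indeed, cyclosporin cultures regrow by 72 hours, for reasons unknown, while brefeldin A, an equally good partner early, holds counts at the detection limit. So your tie would establish equal early killing only. Continue to 72 hours, plating washed cells daily, with single-drug controls and fluconazole plus 15 µg/ml brefeldin A as a benchmark. Then compare the probes by their net kill at 72 hours.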